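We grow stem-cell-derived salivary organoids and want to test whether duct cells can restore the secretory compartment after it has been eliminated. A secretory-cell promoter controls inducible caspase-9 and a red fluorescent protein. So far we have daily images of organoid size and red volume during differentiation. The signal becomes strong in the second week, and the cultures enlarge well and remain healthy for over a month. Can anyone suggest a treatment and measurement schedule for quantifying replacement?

Most people would add dimerizer once the signal is strong and measure regrowth at the end, but that assumes every future secretory cell already makes the caspase. In an expanding organoid, immature cells may switch it on after the medium is changed. Even a remnant of a few percent can multiply enough to hide replacement from ducts, and the final volume may look the same either way.

Let the slowdown in cell division set your treatment date.

1. Give separate untreated wells a 48-hour EdU pulse at successive culture ages. Find when labeling in the secretory compartment drops. This matters more than when fluorescence peaks.
2. Try ablation at one age on each side of the drop, using a dose and duration established for your caspase system. Include vehicle wells from the same batch.
3. Harvest at drug withdrawal and at two-day intervals for eight days, with EdU in the medium for the last 48 hours each time.
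4. Divide red volume in treated wells by red volume in vehicle wells of equal age. Use days 2–4 as your initial window for judging loss, since cells are still being cleared at withdrawal.
5. Score intact cells using a nuclear version of the reporter. Organoids can trap fluorescent debris, so also measure two secretory transcripts by qPCR.
6. Inspect the first four days for red, EdU-positive nuclei. A suitable schedule should leave next to none. If they are frequent, move to older cultures. Increasing the dimerizer cannot eliminate cells that lack its target.
7. Stain for duct and progenitor markers to identify the reporter-negative cells left behind, and use a heritable duct label before claiming that they supplied the regrowth.

This approach is borrowed from the larval zebrafish pancreas, where waiting for proliferation to fall turns an incomplete ablation into a virtually complete one. The escape mechanism is inferred, and the rule needs testing in organoids, so run step 2 before committing a large batch.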